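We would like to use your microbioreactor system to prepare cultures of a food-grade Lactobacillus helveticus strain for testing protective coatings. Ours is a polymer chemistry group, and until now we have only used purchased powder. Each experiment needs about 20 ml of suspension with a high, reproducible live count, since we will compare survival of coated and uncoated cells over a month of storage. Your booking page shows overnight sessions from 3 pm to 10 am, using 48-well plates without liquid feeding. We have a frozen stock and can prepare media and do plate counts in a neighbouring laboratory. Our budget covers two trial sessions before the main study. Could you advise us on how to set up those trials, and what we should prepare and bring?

I would use the first session to choose conditions and the second to rehearse the full preparation. At roughly 1 ml per well, pooling 24 to 30 wells should supply your 20 ml. Expect around 10^8 to 10^9 CFU/ml, limited mainly by acid accumulation.

For the first trial, use MRS broth at 37°C with low oxygen and just enough shaking to keep cells suspended. Compare plain MRS with MRS containing 100 mM MES, both at pH 6.2 to 6.5, at starting optical densities of 0.001, 0.01 and 0.05. At the middle density, also try plain MRS at pH 7.0, 7.5 and 8.0, adjusted with NaOH after autoclaving and then filter sterilised. Starting above the growth optimum neutralises some of the acid and may leave more cells alive at harvest, though your strain may grow poorly at the higher values. Include four replicates and uninoculated blanks. Choose a condition that levels off shortly before 10 am and gives high plate counts at harvest, since turbidity also includes dead cells.

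For the second, run that condition from three separate precultures, pooling and counting each set separately to check reproducibility. Centrifuge at about 4,000 g for ten minutes, wash twice and try your coating process. If counts are low, resuspend in less liquid, or scale up in static bottles.

Revive your stock three days ahead and subculture twice. Bring fresh precultures, sterile media, saline, tubes, a cool box and the strain details, and confirm plates, seals and nitrogen supply with us when booking. Have MRS agar ready for anaerobic counts, which take two to three days. In the main study, always split one pool between coated and uncoated samples, because growth history strongly affects survival.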